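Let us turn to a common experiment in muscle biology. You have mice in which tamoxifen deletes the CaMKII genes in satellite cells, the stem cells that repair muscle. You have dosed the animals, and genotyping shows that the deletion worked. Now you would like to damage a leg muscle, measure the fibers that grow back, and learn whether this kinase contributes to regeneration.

Remember that resting satellite cells can hold CaMKII protein for at least three months after losing the genes. Waiting is therefore unreliable, and the first repair may look deceptively normal. Make the cells divide instead. Injure the muscle in every group and allow eight weeks of rebuilding. Confirm protein loss by blotting myoblasts from a separate cohort. Then injure the same muscle again, and measure fiber area 14 days afterward. The evidence for this persistence is preliminary, but you can check it by blotting freshly isolated satellite cells after tamoxifen.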